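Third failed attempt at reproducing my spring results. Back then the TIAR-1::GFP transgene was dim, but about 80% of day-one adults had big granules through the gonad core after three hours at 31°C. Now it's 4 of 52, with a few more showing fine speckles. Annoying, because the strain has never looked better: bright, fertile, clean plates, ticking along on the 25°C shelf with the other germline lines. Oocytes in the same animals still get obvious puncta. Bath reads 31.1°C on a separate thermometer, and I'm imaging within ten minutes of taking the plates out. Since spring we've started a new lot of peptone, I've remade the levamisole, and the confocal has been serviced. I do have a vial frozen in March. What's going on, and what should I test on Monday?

My best bet is the 25°C shelf. Warm rearing can nearly abolish large heat-induced granules in the core, leaving fine speckles or nothing, while oocytes still form theirs. That may be acclimation, though the mechanism is unknown. Germline transgenes also tend to express better at 25°C, so the dim spring signal suggests those animals grew cooler. Check your notebook for where they lived.

Next most likely is age, since a day-one adult is physiologically older at 25°C. After that come the peptone, through its effect on the food, and genetic or epigenetic change in the strain. Visible oocyte puncta make the confocal an unlikely culprit, and I wouldn't chase the levamisole or bath.

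1. On Monday, split embryos from your current stock between 20°C and 25°C on the same batch of plates. Thaw the March vial at 20°C too, and refreeze some once it has grown.

2. For a same-day clue, heat your current adults for three hours at 31°C and 33°C. Core granules returning at 33°C would suggest a shifted threshold, though a negative wouldn't exclude it. Wait for the rearing test before changing your assay's heat dose.

3. Pick L4s from each half of the split as they appear, around Wednesday, and assay 24 hours later at 20°C or about 18 hours later at 25°C. Use your usual heat shock, with 30 animals each and unheated controls, and score core and oocytes separately and blind. Recovery only at 20°C points to rearing temperature.

4. If recovery is absent or partial, repeat after two or three generations at 20°C, alongside the recovered March stock, on both the new peptone and an old or borrowed lot. If only the March worms respond, switch to them. If both stocks respond only on the other peptone, change lots.

If temperature is the answer, rear assay animals at 20°C from hatching, since briefly cooling adults may not be enough, and keep a 25°C backup against silencing. The GFP may dim again, but dim was good enough in spring. If it silences, use endogenously tagged TIAR-1 or stain for CGH-1.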